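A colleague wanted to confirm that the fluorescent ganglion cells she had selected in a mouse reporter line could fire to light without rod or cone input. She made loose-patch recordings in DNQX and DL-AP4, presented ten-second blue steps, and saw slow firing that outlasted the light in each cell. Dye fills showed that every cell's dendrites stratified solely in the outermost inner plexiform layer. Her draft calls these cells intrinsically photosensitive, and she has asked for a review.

Keep the conclusion and report the experiment as performed. Slow, persistent firing under synaptic blockade is the standard evidence for this claim.

Blockade becomes misleading when it is used to count melanopsin cells of all types. Weakly expressing types probably cannot spike on their photocurrent alone, so they vanish from the tally. A survey therefore needs an earlier, drug-free comparison of cone-matched, rod-saturating lights that differ in melanopsin excitation, with a pass on either test accepted.

Here, the dendritic stratification identifies every cell as M1, the type with strong photocurrents that blockade detects well. No silent cell is being declared negative, and the claim covers only the recorded cells. A spectral comparison would not strengthen it, and these cells might well fail one through persistent firing or depolarization block.

She should show firing against the pre-step baseline and give the irradiance and drug concentrations. Experience with these assays varies among labs, so she should also make the usual check in her own traces that fast synaptic responses were abolished.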